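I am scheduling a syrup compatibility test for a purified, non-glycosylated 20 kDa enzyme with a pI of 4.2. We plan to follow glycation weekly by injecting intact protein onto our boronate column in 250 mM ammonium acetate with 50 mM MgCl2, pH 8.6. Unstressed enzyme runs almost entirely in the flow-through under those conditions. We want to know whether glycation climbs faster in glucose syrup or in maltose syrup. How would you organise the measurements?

Your existing conditions will serve. A weaker, magnesium-free buffer is called for when a small, acidic protein binds heavily without having been stressed, because its peak then probably overstates glycation. Your unstressed enzyme passes through in the very buffer you intend to use, so there is no excess binding to remove.

Set up both syrups at matched enzyme concentration, pH and temperature, and freeze aliquots of the starting enzyme. At each time point, exchange the samples into loading buffer so that free sugar cannot compete for the column. Inject them in duplicate along with a freshly thawed control. Once the flow-through has cleared, elute with 400 mM sorbitol in loading buffer, rinse with 100 mM acetic acid, and re-equilibrate.

Express the bound peak as a percentage of total protein area, and plot that glycation estimate against time for each syrup. Intact mass spectrometry can identify the retained forms if you need that detail. Run the whole series in your 250 mM buffer with magnesium and compare the two slopes.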